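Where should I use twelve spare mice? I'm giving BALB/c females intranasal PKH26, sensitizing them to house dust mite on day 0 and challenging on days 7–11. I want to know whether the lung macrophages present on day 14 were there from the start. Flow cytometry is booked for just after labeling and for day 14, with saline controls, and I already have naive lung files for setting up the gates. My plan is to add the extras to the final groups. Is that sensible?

I'd spend them during the challenges. Dendritic cells can briefly acquire PKH26 in allergen-exposed lungs, perhaps by eating labeled cells, and any that enter your macrophage gate will count as residents. Your baseline, saline and day 14 samples could all miss this.

On day 8, harvest three labeled allergen mice, three labeled saline mice and one undyed allergen mouse to set the autofluorescence threshold. Find two more animals and repeat on day 11 or 12. The evidence comes from one model and the peak is unknown, so a single negative day settles little.

Separate dendritic cells from macrophages with CD64 and MerTK before viewing the dye. At every harvest, report positive counts and positive/total fractions for dendritic cells, monocytes, eosinophils, neutrophils and both macrophage compartments. All non-macrophages should stay near control levels, and clean monocytes and granulocytes alone won't establish that. If dendritic cells light up, see whether your conclusion survives excluding them more strictly, and seek support beyond the dye.

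Don't worry if cells in your interstitial gate are labeled at baseline. Record that fraction as their starting point.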